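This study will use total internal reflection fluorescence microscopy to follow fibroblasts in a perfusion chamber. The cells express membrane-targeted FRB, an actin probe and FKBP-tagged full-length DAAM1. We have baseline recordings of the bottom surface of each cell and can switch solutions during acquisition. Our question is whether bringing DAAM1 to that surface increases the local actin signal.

A membrane anchor captures only protein that can diffuse to it, whichever microscope is watching. Because actin appears to retain DAAM1, perfusing rapamycin alone could yield a misleadingly flat trace.

We will therefore perfuse 500 nM latrunculin A with 1 µM rapamycin for approximately 15–20 minutes, checking that actin breaks into nodes and surface DAAM1 rises. We will then switch to warm medium with 1 µM rapamycin only, recording throughout the exchange. Analysis will cover regrowth from that switch onward, compared with chambers pulsed and washed without rapamycin.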